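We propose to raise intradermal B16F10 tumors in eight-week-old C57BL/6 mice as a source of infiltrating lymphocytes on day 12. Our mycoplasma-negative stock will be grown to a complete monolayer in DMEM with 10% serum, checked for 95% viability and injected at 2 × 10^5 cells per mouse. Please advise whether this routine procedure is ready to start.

Contamination would be most reviewers' concern, but the stock has tested negative. Mine is that the growth conditions are treated as mere supply, although organisms bring the state they acquired in culture to whatever follows. For unknown reasons, a probiotic E. coli that serum kills after growth in rich broth can multiply in serum after growth in minimal medium.

The relevant history here is the complete monolayer. It yields dark, dendritic cells that form smaller tumors or none, probably through differentiation, so you risk having too little tissue for sorting.

Please revise before starting. Split first at 50–60% confluence and stay below 80% at every passage, using more dishes to reach your cell number. Make a gray-to-white pellet a condition of use. A black pellet should mean discarding the culture and thawing again, because the viability stain cannot detect this change.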